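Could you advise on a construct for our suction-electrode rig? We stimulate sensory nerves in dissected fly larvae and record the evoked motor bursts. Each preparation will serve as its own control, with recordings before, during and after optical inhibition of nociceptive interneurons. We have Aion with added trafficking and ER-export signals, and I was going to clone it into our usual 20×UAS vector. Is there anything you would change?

I would use 5×UAS at attP2. Those signals improve surface delivery, reducing the expression you need, and 20×UAS can disturb the circuit before you illuminate it. Using each preparation as its own control would hide this, because an impaired circuit can still be inhibited.

The evidence comes from behaviour in one circuit, so check your recordings directly. Dissect under dim red light and compare initial bursts from dark-reared, retinal-fed larvae with parental and no-retinal controls. If they differ, exclude stray light and reduce expression. Go stronger only with normal bursts and insufficient silencing.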